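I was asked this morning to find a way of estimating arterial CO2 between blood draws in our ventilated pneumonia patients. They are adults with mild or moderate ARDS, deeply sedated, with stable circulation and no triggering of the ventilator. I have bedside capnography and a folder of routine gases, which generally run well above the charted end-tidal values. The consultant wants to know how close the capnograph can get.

My first instinct is to add the average gap, but that leaves all the scatter and undercalls high values, where the gap widens. Nor should I treat the gap as a floor imposed by dead space. Given time for alveolar gas to mix and slow units to empty, essentially all of it goes, on average.

So I need a different breath. After confirming that a pause is tolerable, I'll set a rate of 10 and I:E of 1:2, with oxygen unchanged. I'll hold end-inspiration for 10 seconds, read the end of the first 4-second exhalation, and put the settings back. I mustn't skip the hold, since slow exhalation alone probably won't suffice. Traces showing effort or no plateau get rejected.

I expect readings 1–2 mm Hg above arterial, with an SD around 3, a little over half the usual scatter.

This has had little validation, so I'll draw gases just beforehand and examine bias and scatter separately, allowing for repeats within patients. Anyone who deteriorates or needs tight control stays on blood gases.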